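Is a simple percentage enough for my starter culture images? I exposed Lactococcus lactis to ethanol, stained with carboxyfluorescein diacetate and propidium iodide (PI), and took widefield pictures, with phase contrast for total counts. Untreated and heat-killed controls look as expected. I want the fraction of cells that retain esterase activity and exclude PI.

A hasty answer would wrongly discount your green cells as possible empty rings. That concern arises with SYTO 9, which stays on the perimeter despite PI, letting apparently emptied cells pass as live in widefield images. Green then only caps survival and needs checking at higher resolution, though labs report mixed findings and SYTO 9 users should test for it themselves. Your green signal is carboxyfluorescein, released by esterases and held inside the cell, so that cause is absent. Divide green, PI-negative cells by the phase-contrast total and report the percentage as usual.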